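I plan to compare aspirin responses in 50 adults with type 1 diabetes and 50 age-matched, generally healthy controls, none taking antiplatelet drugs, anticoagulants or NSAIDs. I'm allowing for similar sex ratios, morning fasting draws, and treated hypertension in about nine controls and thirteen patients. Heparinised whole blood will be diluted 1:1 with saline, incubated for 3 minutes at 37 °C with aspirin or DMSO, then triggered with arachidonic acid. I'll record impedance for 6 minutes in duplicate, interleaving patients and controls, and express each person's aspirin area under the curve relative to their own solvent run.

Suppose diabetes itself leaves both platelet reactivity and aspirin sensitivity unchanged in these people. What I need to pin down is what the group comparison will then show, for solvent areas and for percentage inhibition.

Let's start with what the electrodes sense. Platelets convert arachidonic acid to thromboxane through COX-1, activate and pile onto the wires, raising impedance. Aspirin blocks that conversion. If reactivity and aspirin sensitivity are equal, we need something else in the blood to separate the groups.

Our first candidate is cell content, since platelet count and haematocrit affect the deposit. We would need a systematic difference, such as substantial renal anaemia or thrombocytosis, to move the group mean much. In otherwise reasonably well adults with type 1 diabetes, counts should overlap heavily with those of controls matched for age and sex. Any shift should be small against the spread between people, and dividing by each person's solvent run removes much of it from the inhibition figure.

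Next we have glucose, which will be higher in the patients even when fasting. Could it change the electrical signal itself? An extra 5 to 10 mM is halved by dilution, carries no charge and adds only about 1 to 2% to osmolarity. We also measure a rise from each sample's own baseline, so this is too small to matter.

Then we have antihypertensives, some of which weakly affect platelets. The imbalance is four people in fifty, or eight percentage points. Even if treatment cut the area by a generous 20%, the group means would separate by only roughly 1.6%.

We should therefore see similar, broadly overlapping solvent areas in patients and controls, and similar percentage inhibition, with both group differences near zero apart from sampling noise. Aspirin should lower the area in both groups to an extent set by its concentration and the three-minute exposure. A saturating dose will bunch everyone near maximal inhibition, while a submaximal dose will give more spread, but neither should create a diabetes effect.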